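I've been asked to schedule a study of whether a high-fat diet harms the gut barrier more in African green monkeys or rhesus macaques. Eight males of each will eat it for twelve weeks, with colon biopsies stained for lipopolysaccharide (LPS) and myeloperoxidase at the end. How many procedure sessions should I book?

One endpoint would compare groups that may score differently for unrelated reasons, and any such head start passes for an effect. In learning tasks, people with strong habits look exploratory because, after rewards switch, they keep picking the now poorer option.

My equivalent of habit could be retained LPS and resident phagocytes, and I'd blame the diet for them. Healthy green monkeys already exceed healthy rhesus on both stains, reaching some chronic SIV levels in rhesus, with intact epithelium and almost no LPS in distant nodes. Final staining can't rank the barriers.

So I'll book two sessions per animal, one before the diet, and analyse change within each species. Both need claudin-3 staining for epithelial breaks and blood for plasma LPS. At the second I'll also request an axillary node to check for spread.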